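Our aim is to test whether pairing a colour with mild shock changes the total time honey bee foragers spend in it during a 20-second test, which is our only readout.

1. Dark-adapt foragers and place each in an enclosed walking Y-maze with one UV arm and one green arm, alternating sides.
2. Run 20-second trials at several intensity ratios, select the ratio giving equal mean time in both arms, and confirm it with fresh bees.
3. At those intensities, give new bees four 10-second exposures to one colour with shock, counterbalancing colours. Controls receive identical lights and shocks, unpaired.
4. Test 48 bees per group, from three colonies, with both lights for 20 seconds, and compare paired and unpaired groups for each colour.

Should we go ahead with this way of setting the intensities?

Bees are generally more sensitive to UV than to green, so equal photon output could leave one arm much more attractive. Setting the ratio by behaviour avoids that. What I want to check is whether the behaviour being balanced is the one that will be tested, and here both are time spent in each arm over 20 seconds.

A bee walking a few centimetres per second will probably make only a handful of arm visits in that period. Equal means could therefore hide bees that each stay mostly in one arm, or a colour that draws more entries but shorter visits. That would trouble me if the claim concerned first choice or equal perceived brightness. With total time as the only readout, it mainly adds scatter.

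Would that scatter swamp learning? If I assume a standard deviation of five seconds, 48 bees per group gives a standard error of about one second on the difference, making a three-second shift reasonably detectable. If the 48 are divided between colours, that becomes about four seconds. Subtle learning could be missed, but a baseline of perhaps eight seconds per arm, allowing for time in the stem, leaves room to see substantial avoidance.

The chosen ratio might look balanced by luck, since it is the best of several, but the confirmation with fresh bees covers that. A leftover bias of a second or so would use little of the available range and would be shared by paired and unpaired groups. Alternating sides deals with any preference for one arm of the maze.

I also notice that trained bees receive 40 seconds of light and some shocks that calibration bees do not. That is enough to adapt photoreceptors and could alter attraction to light, so the balance may move before the test. However, the unpaired bees receive the same lights and shocks, and the comparison is made within each colour. Those exposures alone should not create a difference between groups, even if the controls no longer divide their time evenly.

I am fairly sure this is the right calibration for your question. Go ahead as outlined.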